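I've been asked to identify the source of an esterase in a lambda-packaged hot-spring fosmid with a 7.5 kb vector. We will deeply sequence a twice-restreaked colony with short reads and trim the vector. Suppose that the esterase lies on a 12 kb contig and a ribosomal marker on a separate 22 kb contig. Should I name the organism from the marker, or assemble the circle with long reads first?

The obvious worry is a mixed culture, but two rounds of restreaking deal with that. What remains is my assumption that a single object contains a single unit. Things that travel joined together get tallied once, with all their contents pooled. Candida yeast lacking a cell-separating enzyme show this in rich broth, where a cytometer reports an attached cluster as one cell with everyone's fluorescence.

If my circle is such a cluster of fragments, I would give the marker's owner somebody else's esterase.

Long reads come first, then. Two contigs can be two independent inserts with a complete backbone at each boundary. Short reads merge the backbones, and trimming leaves no sign of them. Even my unremarkable 34 kb fits, because the double construct totals 49 kb and lambda takes up to about 52.

I'll retain vector in the assembly and insist on reads crossing each backbone into unique DNA at both ends. I'll confirm with an enzyme that cuts once per backbone and nowhere else, where two fragments mean two backbones. If vector divides the contigs, I'll classify the esterase contig on its own.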